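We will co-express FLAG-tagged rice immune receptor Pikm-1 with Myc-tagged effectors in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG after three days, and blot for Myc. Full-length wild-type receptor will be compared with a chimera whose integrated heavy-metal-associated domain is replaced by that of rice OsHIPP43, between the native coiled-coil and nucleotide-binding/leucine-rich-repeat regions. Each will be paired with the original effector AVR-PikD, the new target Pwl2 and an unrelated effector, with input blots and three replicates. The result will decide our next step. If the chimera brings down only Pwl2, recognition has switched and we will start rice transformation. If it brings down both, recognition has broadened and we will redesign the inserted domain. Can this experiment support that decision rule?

The decision concerns recognition, meaning effector-triggered immune activation, whereas the readout is Myc-tagged protein retained on beads. The rule holds only if each reliably implies the other.

Input blots establish that the effectors accumulate, the unrelated effector tests general stickiness, and the wild-type receptor with AVR-PikD shows that the pull-down works. With three replicates, the experiment can reasonably establish specific association.

An associated effector, however, has several possible fates. It may engage the integrated domain and activate the receptor, bind too weakly or in the wrong orientation to activate it, or contact the retained regions outside that domain. An unrelated effector cannot exclude these possibilities for AVR-PikD. Bringing down both effectors is therefore compatible with a clean switch in recognition, and redesign could discard a successful receptor.

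The other branch is also insecure. An interaction sufficient for signalling may dissociate during washing, so a missing AVR-PikD band does not prove lost recognition. Nor does a Pwl2 band prove gained recognition, because Pikm-1 signals through its helper Pikm-2, which is absent from the described experiment. Replacing the integrated domain could leave the pair unable to signal or make it active without any effector. Either defect could accompany a perfect Pwl2-only blot and waste months of rice transformation.

The experiment therefore cannot support the rule, and the decision should rest on a cell-death assay in the same leaf system. Co-express each receptor with Pikm-2 and each of the three effectors or empty vector, using wild-type receptor with AVR-PikD as the positive control. Death without an effector indicates autoactivity, which must be resolved before specificity can be read. Effector-dependent death with both AVR-PikD and Pwl2 indicates broadening. Start rice transformation if the chimera responds to Pwl2 alone, even if it also brings down AVR-PikD.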